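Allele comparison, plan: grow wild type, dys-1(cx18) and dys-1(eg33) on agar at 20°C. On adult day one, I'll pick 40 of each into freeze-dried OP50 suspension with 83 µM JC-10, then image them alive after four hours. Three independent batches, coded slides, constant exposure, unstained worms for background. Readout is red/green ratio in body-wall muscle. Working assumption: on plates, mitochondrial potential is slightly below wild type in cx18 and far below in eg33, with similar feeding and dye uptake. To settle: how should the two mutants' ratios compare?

I'll start with whether the dye runs out or swamps the measurement. Forty adults at roughly 3 nL each total about 0.1 µL, against perhaps 100 µL of suspension, so even with some binding to bacteria there should be a large reservoir. The 83 µM bath is strong by cell-culture standards, but the cuticle and gut restrict what reaches muscle. For overloading to erase the difference, even badly depolarised mitochondria would have to form as much red aggregate as healthy ones. That seems unlikely with a large potential gap, since equilibrium accumulation changes roughly tenfold per 60 mV. Similar uptake also means that incomplete loading should affect both mutants alike.

Then I wonder whether staining itself changes the potential. Four hours in liquid means swimming, and potential can shift within minutes, so the dye will partly reflect conditions in the tube. However, the worms have food, and forty animals in a shallow volume should be adequately supplied with oxygen. Exercise might tax dystrophic muscle more than normal muscle, but to spoil the ranking it would have to depolarise cx18 enough to catch up with eg33. If anything, I would expect the already compromised eg33 to suffer more, preserving the order.

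I therefore expect eg33 to have a clearly lower red/green ratio than cx18, with cx18 slightly below wild type or hard to distinguish from it. Because aggregation is nonlinear, I would read the ratios as a ranking of potential, without treating their fold difference as a fold difference in voltage.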